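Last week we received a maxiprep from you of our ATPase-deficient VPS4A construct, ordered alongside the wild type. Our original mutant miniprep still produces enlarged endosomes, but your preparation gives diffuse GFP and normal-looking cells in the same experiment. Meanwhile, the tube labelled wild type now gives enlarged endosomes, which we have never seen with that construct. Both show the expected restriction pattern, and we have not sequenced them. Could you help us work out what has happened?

The most likely explanation is that the two preparations were swapped or mislabelled, and I'm sorry for the trouble. Each gives the phenotype expected of the other, and your original miniprep shows that the assay works. A point mutation usually leaves the restriction pattern unchanged, so the digests would not reveal a swap.

Here is the quickest way to resolve it:

1. Set both maxipreps aside, and send us the order number and photographs of the labels so that we can trace them against the submitted samples. The results so far don't show at which step an exchange occurred.

2. Sequence both maxipreps and your original mutant miniprep, plus the original wild type if available. A Sanger read across the mutation will settle their identity, but whole-plasmid sequencing also checks for other changes. Look for mixed signal at the mutated position.

3. If they are cleanly swapped and otherwise correct, you can relabel and use them. If either is mixed or incorrect, it should be remade from a single sequence-verified colony, and we can arrange that with you.

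In the meantime, use your original stocks for anything urgent. Keep the data from this week's transfections, recorded by tube, since they should still be usable once the identities are confirmed, and flag any aliquots or glycerol stocks made from either maxiprep.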